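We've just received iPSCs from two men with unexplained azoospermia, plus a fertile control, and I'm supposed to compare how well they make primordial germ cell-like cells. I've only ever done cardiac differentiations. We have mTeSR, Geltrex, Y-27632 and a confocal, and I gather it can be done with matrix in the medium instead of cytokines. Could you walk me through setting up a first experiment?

Yes, a Geltrex overlay can do this, because it promotes amnion-like cells that induce germ cell-like cells among their neighbours. Plan to add it about 2 hours after seeding, since waiting until the next day gives epiblast-like or amniotic cysts without germ cell-like cells. I'd pilot it on the control first, using these starting conditions.

1. Grow all three lines identically, confirm normal karyotypes and negative mycoplasma tests, and reserve one Geltrex lot.
2. Thaw the Geltrex aliquots overnight on ice. Coat imaging wells with 1% Geltrex for an hour at 37°C.
3. Dissociate cultures at about 70% confluence with Accutase. Seed triplicate wells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632. This is day 0.
4. Two hours later, gently change to mTeSR containing 4% Geltrex and 10 µM Y-27632, which the freshly dissociated cells still need. Mix it ice-cold with chilled tips to prevent lumps, and keep some wells without overlay as negative controls.
5. At 24 hours after seeding, change to overlay without Y-27632. Feed daily with fresh overlay, pipetting gently because the layer lifts easily. Look for irregular cysts by day 3. If uniform ones dominate, check overlay timing and concentration first.
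6. Fix on days 3 and 8 in 4% paraformaldehyde for 20 to 30 minutes. Use room-temperature solutions, as cold loosens the gel.
7. Permeabilise, block and stain overnight for SOX17, TFAP2C and NANOG, then add secondaries and DAPI. Count triple-positive nuclei as a fraction of all nuclei in randomly placed confocal stacks. Expect a few percent on day 3 and more by day 8, often clustered. SOX17 alone could be endoderm.

Two hours isn't a proven optimum, so include 12 and 24 hour overlays in the pilot and choose by day 3 counts. Then run all three lines together at the best timing, including a neighbouring density, in at least three independent differentiations, scored blind.

If the control stays around 1% or less despite an early overlay, try 2% overlay with 10 ng/mL BMP4 in Advanced RPMI with B27, which depends less on endogenous signalling. Activin A/CHIR pre-induction followed by BMP4 aggregates is a good independent confirmation.

Healthy lines vary widely, so add clones and more fertile donors before attributing a difference to infertility. Normal results are also quite plausible, since this tests specification and many causes of azoospermia act much later.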